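Some Arctic foxes killed by golden eagles have feathers inside the mouth, even when little of the body remains. Some have punctures across the back of the neck and shoulders but none in the skull, where eagles reportedly puncture hoofed prey and other fox species. A post mortem that looks only for the usual skull wounds can therefore miss an eagle kill. Open the mouth and skin the neck and shoulders as well.

**What do feathers in the mouth mean?**

The fox may have bitten its attacker, but this is unproven. The feathers could instead come from scavenging corvids or from the eagle as it fed. How often they occur in foxes that were only scavenged is unknown, so feathers alone do not establish the cause of death.

**How should I examine a carcass?**

Recover it promptly, because most of a fox can be eaten within about four hours. Note whether the jaws are closed, then open them and keep any feathers separately for identification. Skin the back of the neck and shoulders and look for punctures and surrounding trauma. This is a workable routine, though its accuracy is unknown.

**What do the wounds tell me?**

Neck and shoulder punctures are likely made by talons during the kill, and they can remain visible on a heavily eaten carcass. However, a fresh carcass picked clean by eagles and corvids can show no talon marks, even with the head and skin remaining, so missing wounds do not rule out an eagle. Severed ribs also occur and are reportedly a sign of eagle feeding, which does not tell you what killed the fox.

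**Does this apply to my animals?**

These signs occur in captive Arctic foxes in open-air enclosures, with mouth feathers in both adults and juveniles. In wild foxes and other small carnivores they are unproven, so examine the skull, mouth, neck and shoulders without assuming the same pattern.

**How much weight should I give the feathers?**

By default, treat them as a lead, and base your verdict on wounds, tracks and camera images. Never rule out an eagle because the mouth is empty.

To check their value, open the mouths of stored carcasses with independently known causes of death, and have any feathers identified. Include both eagle kills and foxes that eagles fed on but did not kill. If eagle feathers occur only in the kills, use them as supporting evidence. Otherwise, or if you lack either group, keep to the default.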